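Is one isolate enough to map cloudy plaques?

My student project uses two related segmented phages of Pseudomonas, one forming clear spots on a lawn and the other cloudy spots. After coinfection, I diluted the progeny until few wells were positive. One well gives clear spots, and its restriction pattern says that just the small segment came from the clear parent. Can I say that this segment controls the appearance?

Best answer: Sequence every segment of that exact lysate and both parents, then replaque it and retype and retest several purified descendants. Your well may have had multiple founders, and restriction patterns can miss a second segment version even when routine sequencing would reveal it. Those extra phages could be clearing the spot. Read the chromatograms yourself, watching for paired parental peaks along a segment. Also check for mutations, which descendants would share and which call for an independent isolate. Make the claim only if clearing stays with the small segment in the verified phages.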